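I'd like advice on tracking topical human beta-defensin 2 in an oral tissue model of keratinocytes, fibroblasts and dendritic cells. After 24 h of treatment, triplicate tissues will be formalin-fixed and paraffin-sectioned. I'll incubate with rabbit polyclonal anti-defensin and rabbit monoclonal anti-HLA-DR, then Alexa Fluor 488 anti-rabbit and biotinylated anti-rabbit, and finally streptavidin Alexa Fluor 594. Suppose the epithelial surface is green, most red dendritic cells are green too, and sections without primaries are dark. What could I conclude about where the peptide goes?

Follow the peptide first. It lands on the epithelium, where its positive charge favours sticking to cell surfaces, and over 24 hours some may penetrate, be internalized or be degraded. Formalin then fixes what remains. A dendritic cell could plausibly have collected some by then.

Now follow that cell through staining, supposing it never met any defensin. Its HLA-DR becomes coated with rabbit antibody. Alexa Fluor 488 anti-rabbit arrives and binds, because it recognizes rabbit IgG regardless of what that IgG is holding. The biotinylated anti-rabbit binds too, followed by red streptavidin. The cell is now red and green without containing any peptide. This is the expected reaction of your reagents, and is easily strong enough to explain all the overlap. Anti-defensin likewise attracts both secondaries, so red no longer reliably identifies dendritic cells. Your dark sections exclude appreciable autofluorescence and direct sticking of detection reagents, but contain no rabbit IgG to expose this problem.

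The green surface is more suggestive, since superficial keratinocytes usually carry little HLA-DR, although I would expect some red there too. However, keratinocytes make their own beta-defensin 2, particularly when differentiated or stimulated, and the antibody cannot distinguish it from yours. That could explain a substantial part of the signal, so you need vehicle-treated tissue for comparison.

You therefore cannot conclude that the peptide reaches or enters dendritic cells, and surface retention remains only a possibility. Restain spare sections using a mouse anti-HLA-DR validated for paraffin and cross-adsorbed species-specific secondaries, or use directly labelled primaries. Include each primary alone with the full detection mixture. With your present reagents, anti-HLA-DR alone should reproduce the double-coloured cells. To establish that the applied peptide itself gets inside them, use labelled defensin and confocal stacks alongside the vehicle control.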